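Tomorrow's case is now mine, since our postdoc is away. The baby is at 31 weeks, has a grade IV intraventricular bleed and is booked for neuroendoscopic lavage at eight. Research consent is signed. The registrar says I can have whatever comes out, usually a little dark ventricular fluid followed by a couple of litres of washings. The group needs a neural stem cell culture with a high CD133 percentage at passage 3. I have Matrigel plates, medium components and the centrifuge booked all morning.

What matters most happens before I touch anything, so I must ring the surgeon tonight. I need that dark fluid in a 50 mL syringe on the outflow channel, pulled with barely any suction before the Ringer's starts, then capped and marked "first draw".

It is tempting to think that washing will dislodge fresher stem cells. Yet I should expect only about a quarter of a culture grown from washings to be CD133-positive, versus more than half from the first draw. Those expectations already allow for three passages, so the medium will not rescue a poor choice. Adding washings would probably just lower my percentage. They can have a backup plate of their own.

Tonight I will prepare DMEM/F12 with N2, B27, nonessential amino acids and antibiotics. Tomorrow I will add 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin. Transport conditions have not been worked out, so I will carry the syringe straight back and give its contents 10 minutes at 370 × g. I can resuspend the red pellet as it is and put it on Matrigel, trying a few densities because the best is unknown.

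After 24–48 hours I will feed the cells and look for little clumps among the erythrocytes. Each split goes down at 12,000 cells/cm², and I will allow about four days per doubling.

At passage 3, I hope for around 60% CD133, though one baby could fall well either side. I want no CD45, little PAX6, and SOX2, nestin and NKX2.1 in most cells. Some CD34 would not worry me. If the group needs better purity, I will use CD133 magnetic beads on the expanded cells.

All this rests on limited experience, and concerns percentage rather than cell numbers. Staining the backup at the same passage will start our own check.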